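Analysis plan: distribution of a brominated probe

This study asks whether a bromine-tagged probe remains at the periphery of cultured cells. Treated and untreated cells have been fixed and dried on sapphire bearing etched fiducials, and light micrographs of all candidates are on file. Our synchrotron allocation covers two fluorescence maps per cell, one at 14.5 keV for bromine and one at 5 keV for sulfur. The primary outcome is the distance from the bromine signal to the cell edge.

Acquisition order. All bromine maps will be finished, with full spectra retained, before any study cell is exposed at 5 keV. Fixation and drying do not guarantee that a cell keeps its size at that energy. Had sulfur been mapped beforehand, contraction could carry peripheral probe inside the recorded edge and mimic uptake. Fiducial alignment would leave this bias intact, because the sapphire does not contract with the cell.

Exposure. Beam tuning will use cells outside the study set. Sulfur maps will come last, at the minimum dwell that defines an edge, and will be dropped wherever the 14.5 keV data already define one.

Boundary rule. After spectral fitting and alignment, we will compare each sulfur edge with the zinc edge acquired alongside bromine. A gap exceeding roughly one beam width will mean using the zinc map or filed micrograph for the primary outcome.

Verification. Evidence for shrinkage is qualitative and inconsistent across facilities. We will therefore check our own preparation by measuring each cell in micrographs from before and after scanning, and by inspecting maps for distortion along the slow axis.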